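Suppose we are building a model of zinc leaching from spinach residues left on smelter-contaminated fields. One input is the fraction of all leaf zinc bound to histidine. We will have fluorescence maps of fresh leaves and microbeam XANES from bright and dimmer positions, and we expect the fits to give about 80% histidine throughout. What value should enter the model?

Each spectrum describes only the illuminated zinc. Assume that counts track zinc after allowing for thickness, and that the fitted fraction f holds across the sampled intensity range. That range's share of zinc, w, is its background-subtracted counts divided by a representative map's total.

It contributes w × f, and unsampled zinc contributes between zero and 1 − w. The whole-leaf fraction therefore lies between w × f and w × f + 1 − w. If w were 0.3, your 80% would allow anything from 24% to 94%. Take the model input from a bulk spectrum with matching standards and calibration.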